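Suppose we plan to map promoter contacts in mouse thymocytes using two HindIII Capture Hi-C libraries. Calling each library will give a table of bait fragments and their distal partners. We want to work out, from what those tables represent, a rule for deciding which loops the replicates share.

Each library samples ligation products sparsely, which probably contributes to peaks recurring on nearby fragments. Requiring identical fragments therefore understates reproducibility, giving under 10% agreement for ChiCMaxima and about 50% for GOTHiC, whose loops needn't be better.

It follows that we should pair same-bait calls within a window, initially 20 kb. This recovers some misses without resolving individual enhancers. Windows also admit coincidences, and labs' results vary, so repeat with shuffled calls, preserving per-bait counts and bait distances. Adopt the smallest window retaining most of the excess over chance, or exact matching if there is no clear excess.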